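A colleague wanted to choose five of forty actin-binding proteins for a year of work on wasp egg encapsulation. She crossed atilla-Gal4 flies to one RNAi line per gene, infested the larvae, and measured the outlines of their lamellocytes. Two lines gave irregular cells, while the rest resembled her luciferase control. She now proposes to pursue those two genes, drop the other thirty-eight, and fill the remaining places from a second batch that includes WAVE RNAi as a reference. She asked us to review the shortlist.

The two hits deserve follow-up, but the other genes cannot be dropped yet. The atilla-Gal4 driver is relatively weak and starts only during differentiation. Lamellocytes form in about two days, so protein made earlier may survive and support a normal shape.

She should repeat the crosses with Tep4-Gal4 (Bloomington 76750). Despite its reputation as a progenitor driver, it is also active in lamellocytes, where it is stronger than atilla-Gal4.

1. Cross it, preferably carrying UAS-Lifect-GFP, to at least two RNAi lines per gene at 25°C.
2. Keep luciferase RNAi, but replace WAVE with frl, Rac2 or Cdc42 RNAi, which should give stellate cells. Losing WAVE or Arp2/3 deforms plasmatocytes and leaves lamellocytes looking normal, so neither can show that this screen works.
3. Bleed infested third instars, leaving out prepupae because their lamellocytes are larger and longer. Allow one hour of spreading on glass coated with 0.5 mg/ml concanavalin A, then fix and stain with phalloidin and anti-Atilla.
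4. Record area and circularity (4π × area / perimeter²). Count dorsal ruffles too, since they can increase within an unchanged outline.
5. Before discarding a gene, stain for its protein if an antibody exists. It should largely vanish from lamellocytes and remain in adjacent plasmatocytes. Check that Atilla and GFP intensities match the controls.
6. If lamellocytes become scarce, retest with a later driver, since progenitors may need the gene.

Depletion with Tep4-Gal4 is established for Frl and WAVE, and other targets need checking. Its advantage over atilla-Gal4 rests on reporter brightness, while the benefit of starting early remains an inference.

She can then rebuild the shortlist from genes whose independent lines agree. Each will still need an encapsulation assay before she claims that it affects immunity.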